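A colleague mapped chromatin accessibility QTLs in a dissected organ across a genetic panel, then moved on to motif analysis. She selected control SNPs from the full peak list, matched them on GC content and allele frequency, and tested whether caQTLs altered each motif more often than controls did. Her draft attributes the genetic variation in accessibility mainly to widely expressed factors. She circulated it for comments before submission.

Repeat the test separately inside each cell type's accessible regions, limiting both caQTLs and controls to the regions being tested. The present design favors the conclusion it reached. Widely expressed factors contribute signal across the peak list, whereas a specialized factor's contribution is diluted by other cells' caQTLs and by unused copies of its motif. Careful matching leaves that dilution intact.

No new panel is needed. Single-cell ATAC data from the same organ and stage can define the sets, with broadly accessible regions kept apart. For each set and motif, count altered and unaltered SNPs among caQTLs and among tested, non-associated SNPs. Apply Fisher's exact test and correct over every combination. Do not reuse the organ-wide controls, since differences in ordinary sequence content would then pass for genetic effects.

Retain the original analysis alongside the new one. Stratification's advantage over a matched pooled test has not been established by benchmarking, and she is well placed to check it. Any added motif should involve regions preferentially open in cells that express a plausible factor.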